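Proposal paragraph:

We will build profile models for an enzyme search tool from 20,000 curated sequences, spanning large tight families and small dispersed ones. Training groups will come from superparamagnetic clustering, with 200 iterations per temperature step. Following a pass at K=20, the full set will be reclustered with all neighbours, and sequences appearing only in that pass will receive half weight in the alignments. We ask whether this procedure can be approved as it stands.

Review: Not yet. The weighting treats an item's early inclusion as a guarantee of its later placement, although the whole grouping is recomputed under a broader rule in between. Such broadening can corrupt groups that were previously clean, probably through links that cross their borders.

Here, sequences from the tight families could enter the wrong training alignment at full weight, while useful distant members are discounted. The profiles could lose both specificity and reach.

With a much larger K, the bulk of the extra misassignments can involve sequences that had already clustered, and most late entrants can be right. As this is not broadly established, please report errors for shared, gained and lost sequences separately. I also recommend replacing the rerun with successive passes at K=2, 6, 20, 64 and all neighbours. After each, freeze the leaf assignments and let only each leaf's most central member continue alongside the unassigned sequences. Check the early leaves against known annotations, since freezing preserves their errors, and build the profiles from earliest assignments.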